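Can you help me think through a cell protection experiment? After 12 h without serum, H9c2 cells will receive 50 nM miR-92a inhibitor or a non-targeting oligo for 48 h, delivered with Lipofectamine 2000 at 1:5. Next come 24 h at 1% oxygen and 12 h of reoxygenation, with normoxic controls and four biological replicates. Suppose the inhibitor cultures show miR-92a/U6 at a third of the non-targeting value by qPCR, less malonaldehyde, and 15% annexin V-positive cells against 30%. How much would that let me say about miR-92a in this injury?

The obvious reading is that endogenous miR-92a contributes to hypoxia–reoxygenation injury, since inhibiting it halves the annexin V-positive fraction and reduces lipid peroxidation.

What could undo that is the handling. Serum withdrawal and Lipofectamine both stress H9c2 cells, so some of the death could precede hypoxia. To create your difference, though, that stress would have to fall more heavily on the control cultures. Both groups receive the same starvation, lipid and oligo dose, so it should mainly raise their shared background. Your normoxic cultures will show how large that background is, and a gap that appears or widens after reoxygenation ties the benefit to the injury.

The qPCR is consistent with inhibition, although I wouldn't quote it as an exact loss of activity, because antisense oligos can sequester the miRNA and also interfere with its detection. That has no effect on the annexin V or malonaldehyde comparisons.

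So the straightforward reading holds. If the differences are consistent across your four replicates, you can say that the miR-92a inhibitor reduces cell death and oxidative membrane damage in this model, lowering annexin V positivity by 15 percentage points, and that this supports a role for miR-92a in promoting the injury. Identifying the responsible target gene, or showing protection in a heart, would be the work of further experiments.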